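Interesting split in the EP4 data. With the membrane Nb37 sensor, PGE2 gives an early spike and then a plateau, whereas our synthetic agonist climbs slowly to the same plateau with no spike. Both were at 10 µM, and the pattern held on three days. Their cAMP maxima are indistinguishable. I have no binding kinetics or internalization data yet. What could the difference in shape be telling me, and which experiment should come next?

My best bet is different activation rates: PGE2 activates receptors quickly enough to overshoot before desensitization catches up, while slower binding blurs that peak. Alternatively, the synthetic agonist may drive less desensitization or internalization. The spike could also be Gq/11 activity, which can give a brief, early Nb37 signal at the membrane, though EP4 isn't usually considered Gq-coupled. Matching cAMP maxima can't distinguish these, because cAMP saturates easily.

Next, run Nb37 time courses for both ligands from about 1 nM to 30 µM, solubility permitting, with injection and fast sampling. Include 10 µM wells with the Gq/11 inhibitor YM-254890 (1 µM, 30 minutes before and throughout) or matched DMSO.

- If the inhibitor removes the spike, it depends on Gq/11, so compare the ligands' Gs responses with inhibitor present.
- If the spike survives but fades as PGE2 is diluted, and the synthetic agonist speeds up with concentration, binding rate is the likely explanation.
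- If the synthetic agonist stays slow at saturation, suspect slow receptor activation or membrane partitioning.
- If the shapes differ at matched initial rates, compare arrestin recruitment and surface receptor loss, then test whether dominant-negative dynamin or GRK knockout reduces the decline after the spike.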